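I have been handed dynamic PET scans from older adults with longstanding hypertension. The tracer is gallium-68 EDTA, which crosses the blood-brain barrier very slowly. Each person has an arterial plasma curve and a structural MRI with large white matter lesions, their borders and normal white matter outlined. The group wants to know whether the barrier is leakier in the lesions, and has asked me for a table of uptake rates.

I should report plasma volume (vp) beside the Patlak slope (Ki), and give the regional contrasts both with and without vp as a covariate. With so slow a tracer, Ki approximates permeability times vessel surface, so uptake alone cannot separate leakier walls from more wall.

After removing cerebrospinal fluid from the masks, I will fit each region's average curve and take the intercept as vp. I will plot Ki against vp to check overlap, linearity and similar slopes. Then I will run `mmrm(Ki ~ region + vp + us(region | id), data = d)`, repeat it without vp, and tabulate both sets of contrasts and the vp effect with confidence intervals.

What could I conclude? A surviving excess would suggest higher permeability without proving it. A vanishing one would leave the question open, because volume is not surface. Lesions can have fewer, wider vessels holding more plasma per unit of wall, so adjustment could conceal leakier vessels.

Labs disagree on whether vp rises or falls in lesions and their borders, so I must check both in these scans.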